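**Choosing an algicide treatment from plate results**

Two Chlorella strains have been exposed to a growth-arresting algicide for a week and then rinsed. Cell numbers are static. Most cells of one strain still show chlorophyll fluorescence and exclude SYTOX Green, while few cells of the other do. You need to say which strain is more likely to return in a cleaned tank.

**Problem:** These signals show retained pigment and intact membranes. Arrested cells may have both yet never divide, while rare competent cells can repopulate a vessel, so staining could point to the wrong strain.

**Action:** Transfer independently treated, rinsed cultures into fresh medium for each strain and exposure schedule, with untreated controls. Check weekly for rising cell numbers. Compare the fractions regrown by a preset day, with binomial intervals. Subculture positives and keep watching negatives. Recovery rates from other organisms will not tell you how large the mismatch is here.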